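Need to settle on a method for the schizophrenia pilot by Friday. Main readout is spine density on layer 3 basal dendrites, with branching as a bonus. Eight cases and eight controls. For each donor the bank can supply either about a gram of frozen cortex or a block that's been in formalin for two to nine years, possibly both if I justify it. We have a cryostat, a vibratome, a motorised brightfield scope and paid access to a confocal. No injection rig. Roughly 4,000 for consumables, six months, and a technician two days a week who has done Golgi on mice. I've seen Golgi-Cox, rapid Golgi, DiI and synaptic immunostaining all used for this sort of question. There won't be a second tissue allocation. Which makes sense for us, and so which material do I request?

I'd use Golgi-Cox on the frozen cortex, impregnated ice-cold, and request both materials. Golgi-Cox gives you spines and branching, suits your microscope and technician, and fits the budget. Your justification is that freezing damage varies unpredictably, so the fixed blocks are your only insurance. If you can have just one, take frozen, since years in formalin compromise all four methods.

Ask for the same cortical area throughout, spanning pia to white matter, with pairs matched for age, sex, postmortem interval and pH. Get medication histories and, if possible, practice tissue from two or three other donors.

Spend the first six weeks on a pilot, keeping at least half of each sample frozen. Thawed, unfixed tissue digests itself when warm, so the usual room-temperature mouse protocol can cost you many neurons and spines. Put 3 mm pieces straight into chilled Golgi-Cox solution and keep them dark in an ice-water bath, or failing that at 4 °C. Change to fresh, chilled solution after a day and then weekly, allowing about 30 days because cold slows filling. Include a room-temperature piece from the same donor, as the gain in cortex is uncertain and cold can leave distal branches unfilled. Cryoprotect, then cut at 150 to 200 µm. Proceed only if you get about ten usable layer 3 cells per donor, with continuous dendrites and crisp spines.

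Try Golgi-Kopsch on the fixed material in parallel, as it tolerates long fixation better than rapid Golgi, and switch the whole study if it wins. If both fail, use spinophilin and phalloidin labelling on postfixed cryostat sections, which estimates spines per tissue volume but loses dendrite identity and branching. DiI would only be attractive with fresh, lightly fixed tissue.

For the main run, stain each pair together and count blind with a 100x oil objective. Sample one or two basal segments from each of 10 to 15 cells per donor, at a consistent distance from the soma, such as 50 to 100 µm. Keep to deep layer 3, where the deficit is clearest, and allow about three months for counting.

Analyse with donor as the unit. Eight per group will only detect a large difference, so present the pilot as an estimate of effect size and variance.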